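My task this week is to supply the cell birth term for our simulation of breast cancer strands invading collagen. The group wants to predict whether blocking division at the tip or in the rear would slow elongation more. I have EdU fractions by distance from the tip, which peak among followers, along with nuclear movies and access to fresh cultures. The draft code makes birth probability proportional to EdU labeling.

The prediction hinges on where daughters appear, and the draft puts them where DNA is copied. If cells move tipward during G2, leaders could have the highest birth rate with the lowest labeling, and we could choose the wrong target. Even a shift of about one cell length matters here. Support for such drift is uneven across labs, so I must establish it in our cultures.

First, I will score each rank for S (EdU), M (phospho-histone H3), G2 (cytoplasmic cyclin B1 without phospho-histone H3), and cycling (Ki-67). I cannot substitute two-color FUCCI, which combines S with G2 and G0 with G1.

Second, I will compute G2/S and M/Ki-67. Fixed positions and uniform phase durations predict constant ratios. A climb toward the tip suggests drift even if quiescent leaders flatten the raw profiles. The raw mitotic fraction gives my provisional birth profile.

Third, I will pulse EdU for 15 to 120 minutes and fix at once. Under drift, young, labeled G2 cells should resemble the S profile, with older, unlabeled ones ahead. Late S cells may contaminate the youngest group.

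Fourth, I will count divisions per cell-hour by position in the movies to rule out prolonged mitosis. I will align about a hundred tracks backward from division and average signed velocity relative to the moving tip. Single tracks are too noisy, and unsigned speed hides direction. I am looking for forward motion in G2 and roughly none before it.

Fifth, I will model each phase fraction as ∂ρ/∂t = D∂²ρ/∂x² − ∂(Vρ)/∂x + entry − exit, with x measured from the tip and two cells per mitosis. Tracks supply D and V, including an added negative velocity for G2. Phase durations set transition rates, and I will fit position-dependent cycle entry to the EdU profile.

If predicted mitoses match observed ones, I will use mitotic exit as the birth term and then simulate both blocks.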